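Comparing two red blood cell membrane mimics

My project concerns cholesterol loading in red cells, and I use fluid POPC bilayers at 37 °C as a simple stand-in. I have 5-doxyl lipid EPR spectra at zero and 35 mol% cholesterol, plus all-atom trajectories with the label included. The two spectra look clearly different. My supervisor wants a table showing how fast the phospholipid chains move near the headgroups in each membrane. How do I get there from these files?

Spectra like yours arise because a nitroxide's resonance depends on its orientation in the magnetic field. Molecular motion partly averages that dependence, so the line shape reflects both the range and the rate of the label's movement. The surrounding POPC gives no EPR signal, and your table must come from the unlabelled molecules in the trajectories.

Give that table separate columns for order and time. Simulated fluid DPPC provides a starting expectation: cholesterol aligns the upper chains strongly, yet their segment axes relax about as quickly as before. A label at the same depth takes around twice as long. Borrowing its slowdown would thus overstate the effect. A cone model with diffusion held constant is no remedy, because it turns tighter confinement into a speed-up that the host does not show.

First, extract a unit vector u in every frame. For POPC, take the normalised cross product of the two C–H bonds on carbon 5 of the sn-2 chain. For the label, do likewise with its two N–C bonds. An individual C–H direction is not a matching axis.

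Second, calculate C(t) = ⟨[3(u(0)·u(t))² − 1]/2⟩ over all molecules of each kind and all starting times.

Third, confirm that each curve flattens, and fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Enter S under order and wτ1 + (1 − w)τ2 under time.

Fourth, set probe beside host at each composition, and at any further temperature you add. The probe can be several times slower, by a factor that changes with cholesterol, so never recycle that factor.

Finally, simulate spectra from the probe trajectories and compare them with yours, including more probes until the shape stops changing. Agreement supports the label's dynamics only. Host times call for something like NMR relaxation.

POPC at your cholesterol level may behave differently, since the DPPC evidence is narrow and other groups' findings vary. Let your own fits and that independent check decide.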